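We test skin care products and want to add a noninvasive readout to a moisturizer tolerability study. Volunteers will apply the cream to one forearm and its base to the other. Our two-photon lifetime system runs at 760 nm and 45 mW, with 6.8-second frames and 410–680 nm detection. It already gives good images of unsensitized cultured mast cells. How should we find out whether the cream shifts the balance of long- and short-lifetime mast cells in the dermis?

Design the acquisition around the long-lifetime cells. They are the brighter ones in your cultures, but in living skin short-lifetime cells are some 2.5 to 2.7 times brighter. If you barely detect the dim group, even a small loss of signal on one arm could look like a biological shift.

1. Search beside capillary loops, 80–120 µm down, for granular cells about 10 µm wide. Inspect gaps in the collagen second-harmonic image for faint, round cells, since choosing conspicuous spots favors short lifetimes.

2. Bin 7×7 pixels and fit two exponentials. From the amplitudes a and lifetimes τ, calculate τm = (a1τ1 + a2τ2)/(a1 + a2). Begin with groups above 1,000 ps and below 800 ps, then examine your distribution. In allergic skin the long group can average slightly below 1,000 ps.

3. Check size, shape and granularity. Elastin sits near 1,600 ps, and dendritic cells and some macrophages overlap mast cells in lifetime. Some misclassification will remain.

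4. Run a pilot on both arms, measuring both groups at matched depths. The expected ratio comes from a single instrument, so establish your own, particularly in darker skin. Keep one safe power throughout, because signal scales with its square.

5. Set exposure to pilot time × required photons / pilot photons, using binned counts from long-lifetime cells on the dimmer arm. If 6.8 seconds supplies half of what your fit needs, use 13.6 seconds. Choose a detection threshold that retains these cells. This step matters most.

6. Rescan several fields on each arm for longer, with a lower threshold. A rising long-lifetime fraction means you were missing cells, so adjust and check again.

Finally, compare the fractions within each volunteer. Report them as lifetime groups, because a short lifetime has not been shown to prove degranulation in tissue.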